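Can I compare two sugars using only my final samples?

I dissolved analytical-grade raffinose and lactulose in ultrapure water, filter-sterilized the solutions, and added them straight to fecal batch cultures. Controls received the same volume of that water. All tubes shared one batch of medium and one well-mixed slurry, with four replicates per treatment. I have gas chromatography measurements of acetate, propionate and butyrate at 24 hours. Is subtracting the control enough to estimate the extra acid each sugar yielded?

Best answer: Yes, that works for your design.

You would need more if your substrate delivered acids along with the carbohydrate. Digests of whole foods can do that, sometimes even after dialysis. In those experiments, every culture needs a reading at inoculation, since a high final value could be left over from what was added.

You used fresh solutions of pure sugars, with no food matrix or digestion step to supply the acids you measured. Your slurry certainly contains some, and your medium may too, but every tube received the same amount. Those shared starting concentrations drop out when you take the difference.

For each acid and each sugar, calculate the mean final concentration with sugar minus the mean final concentration with water. Give a confidence interval based on the replicate tubes, and compare raffinose with lactulose in the same way. Describe the values as extra net production over 24 hours with this inoculum, since bacteria also use up acids, for example when they turn acetate into butyrate.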